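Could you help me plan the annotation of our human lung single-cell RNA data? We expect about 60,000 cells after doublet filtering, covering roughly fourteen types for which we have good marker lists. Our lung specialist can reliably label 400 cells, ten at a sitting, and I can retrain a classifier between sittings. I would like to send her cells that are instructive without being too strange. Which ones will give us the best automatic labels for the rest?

In doublet-filtered expression data, a few hundred labels train a better classifier when they go to the cells the model is least sure about. Settling for moderately uncertain cells can feel safer, but choosing at the 75th percentile of entropy consistently does worse than choosing at random. So does choosing at the 25th percentile of maximum predicted probability. Please send her the strange ones.

First, finish removing doublets. Center and scale the log expression of the remaining cells, and keep the first 20 principal components as features.

Next, assemble 20 starting cells. Go through your fourteen types in order, taking for each the available cell with the highest mean expression of its markers, then start through the list again until you have 20. Have your specialist label these herself.

Train a random forest on them and obtain class probabilities for every unlabeled cell. Score each cell by its entropy, −Σ p log p, and send her the ten highest. Taking the ten with the lowest maximum probability also works.

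Add her answers, retrain and rescore before the next sitting. After the starting set, 38 rounds will bring you to 400 labels. If independent evidence establishes that a selected cell is a doublet or debris, replace it with the next in line. A confusing prediction is not such evidence.

This workflow consistently improves on random sampling. Part of that improvement may belong to the marker-based opening, so do not drop it.

If you want an accuracy figure, reserve some additional cells at random and have them labeled solely for testing. For the 400 training labels, start with the marker picks and take every later batch from the top of the entropy ranking.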